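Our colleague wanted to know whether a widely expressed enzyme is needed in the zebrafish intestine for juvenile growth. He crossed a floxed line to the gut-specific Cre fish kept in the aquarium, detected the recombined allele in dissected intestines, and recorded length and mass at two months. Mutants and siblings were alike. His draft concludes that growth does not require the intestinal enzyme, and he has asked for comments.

An animal's size reflects the work of its whole gut lining, including any cells that Cre failed to reach. Such cells may absorb enough food to hide a serious defect, and detecting the recombined allele says nothing about how many remain. The conclusion is therefore premature.

In mice, even drivers sharing the Villin-Cre name differ. The constitutive Robine line leaves a substantial minority of the epithelium LSD1-positive and the animals appear well, while complete Lsd1 loss through JAX 021504 stunts growth and causes diarrhea.

Before raising more fish, he should identify his exact transgene and stain anterior, middle and posterior intestine from several mutants for the enzyme. Adjacent nonepithelial tissue supplies the positive control. Because zebrafish lack crypts, he should divide positive epithelial cells by epithelial cells scored, per region and fish. He should proceed only near zero, replace the driver if patches recur, and score again at the final measurement. His present fish remain useful for cell-autonomous questions.

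The mouse evidence covers one gene and varies between laboratories, so he must test whether it carries over by measuring growth in fully deleted fish.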